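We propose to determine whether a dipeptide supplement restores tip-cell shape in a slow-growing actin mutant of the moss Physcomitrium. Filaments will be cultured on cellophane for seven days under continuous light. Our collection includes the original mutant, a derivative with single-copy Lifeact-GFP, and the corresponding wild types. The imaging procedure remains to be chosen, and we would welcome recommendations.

The choice matters because one option places a binding partner on the very structure whose failure you hope to correct. Such a partner can compensate for a defect without making anything look sick, and real differences then disappear. A tagged fragment used to trace yeast prion aggregates can abolish a mutation's effect on aggregate size even at native expression, possibly by recruiting proteins that fragment the aggregates.

Here Lifeact is the added partner. It appears able to partly restore shape in a fission yeast mutant, although that evidence is slight and moss may differ. Should it do so, both groups would begin partly rescued, and you could reject an effective supplement.

I recommend measuring calcofluor-stained cells of the original mutant first. Compare all four lines with and without supplement before interpreting a negative, and don't take lingering actin disorder as proof that the tag is neutral. Estimate masking as the shape improvement without Lifeact minus that with it, giving a confidence interval. If baseline or response shifts, use untagged lines. Should a peptidase that cleaves the supplement be identifiable, delete it and retest against untreated double mutants. Stronger rescue would point to the intact dipeptide, and a higher dose requirement to nutrition.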